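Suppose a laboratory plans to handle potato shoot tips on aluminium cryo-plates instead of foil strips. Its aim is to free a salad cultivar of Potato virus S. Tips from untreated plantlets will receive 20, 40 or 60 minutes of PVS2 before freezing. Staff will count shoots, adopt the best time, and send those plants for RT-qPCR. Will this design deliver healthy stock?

Shoot counts arise from tips that keep enough living meristem to regrow, infected or otherwise. Only the virus assay measures clearance.

**1. What should the laboratory expect from its best-growing treatment?**

It should expect infected plants. Virus S persists through freezing after ordinary or shortened PVS2 exposures. Changing the carrier should not be assumed to alter that, so the plates need their own virus tests.

**2. Which change would help most?**

Grow the donor shoots for four weeks on 100 mg/L ribavirin, then freeze tips after 60 minutes of PVS2. On foil, roughly 10–30% regrow and most of those are clean. The second choice is two weeks of heat beforehand, with 16-hour days at 40°C and nights at 28°C.

**3. What if neither pretreatment is possible?**

Compare the usual time with 135 minutes, which occasionally yields a clean plant, although very few plants support this. At least 95% of tips will be lost, so cut generously. Test at three months and retest negatives after three greenhouse months. Scale up the long exposure only if it alone gives clean plants.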